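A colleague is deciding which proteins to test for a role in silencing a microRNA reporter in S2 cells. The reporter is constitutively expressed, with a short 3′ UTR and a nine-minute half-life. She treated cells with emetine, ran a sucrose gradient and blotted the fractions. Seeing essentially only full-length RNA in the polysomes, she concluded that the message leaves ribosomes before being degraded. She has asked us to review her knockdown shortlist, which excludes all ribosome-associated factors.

This shortlist could discard the very factors she needs, because her blot cannot exclude decay on ribosomes. Transcription kept supplying intact reporter, which can swamp the fragments even when emetine holds ribosomes in place.

Before choosing targets, she should repeat the gradient with that supply cut off for about one half-life. She should add actinomycin D to 5 µg/mL, wait nine minutes, add emetine to 100 µg/mL without washing, and harvest ten minutes later. Existing messages then enter decay without replacement. The first wait costs about half the full-length signal but raises the share of intermediates.

She should probe the two ends of the coding region separately. Shortened polysomal RNA detected only by the 3′ probe would support 5′ to 3′ decay behind ribosomes, and mutating the microRNA site should largely remove it.

Support for this enrichment is qualitative and comes mainly from one reporter, so she should also try a shorter wait alongside emetine alone. The ribosome-associated candidates should stay on her list in the meantime.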